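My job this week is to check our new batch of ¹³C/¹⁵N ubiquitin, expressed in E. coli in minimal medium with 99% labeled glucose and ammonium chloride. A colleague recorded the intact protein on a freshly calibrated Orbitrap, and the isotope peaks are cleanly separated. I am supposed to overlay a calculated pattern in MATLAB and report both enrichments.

My habit would be to give isotopicdist new abundances, yet near full enrichment that can put protein peaks over 15 ppm out. The mismatch would look instrumental while coming from my simulation. Fitting both labels takes 1 ppm matching, since their envelopes trade off, so I will generate direct centroids with emass. That error estimate rests on little evidence, which rules out subtracting an offset. Before fitting, I will confirm that my 100% simulation lands well within 1 ppm of the unlabeled monoisotopic mass + 1.0033548 × carbons + 0.9970349 × nitrogens.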